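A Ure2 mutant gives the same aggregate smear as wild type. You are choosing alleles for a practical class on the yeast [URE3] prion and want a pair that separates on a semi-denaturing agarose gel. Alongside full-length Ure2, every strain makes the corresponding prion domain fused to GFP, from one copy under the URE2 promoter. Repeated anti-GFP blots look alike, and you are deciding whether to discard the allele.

A blot of a co-assembling tag reports on aggregates that contain the tagged protein, and these may differ from aggregates formed without it. A prion-domain fragment can cancel a mutant's size shift even when it shares the mutation and is expressed from one copy under the native promoter. Repeating the blot would only repeat the error. The evidence is narrow and comes from Sup35, so test whether it applies to Ure2.

1. Before discarding anything, compare wild-type and mutant strains that lack the fusion. Match protein levels and probe with anti-Ure2. This result matters most, and your choice of allele should rest on it.
2. If the class needs a tag, put a small epitope on full-length Ure2 carrying the corresponding allele. You will have to find a position that Ure2 tolerates.
3. Load that pair beside the untagged pair. Keep the tag only if any shift runs the same way and about as far. If only the GFP strains are available, record "no detectable difference with the fragment present" and leave the allele undecided.
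4. Estimate the soluble fraction, s, by dividing the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C by that after 100°C. These are Sup35 conditions, so confirm that Ure2 aggregates survive the first treatment and dissolve in the second. For any chaperone pull-down, use the validated tag and divide co-captured chaperone by [captured Ure2 × (1 − s)].
5. If the shift is slight or missing, follow seed recovery in untagged cells. Start with 3 mM guanidine hydrochloride for about 12 hours, shortening this if [URE3] begins to be cured. Wash, then count seeds over time. Provided conversion is unaltered, a slower rebound with bigger aggregates and more soluble protein points to poor fragmentation. Steady-state counts may overlook this, and weakened Hsp104 may make it clearer.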